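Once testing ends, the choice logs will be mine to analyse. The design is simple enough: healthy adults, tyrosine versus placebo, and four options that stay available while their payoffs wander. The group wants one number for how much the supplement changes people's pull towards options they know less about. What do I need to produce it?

My instinct is to fit a learner with an exploration bonus and a bonus for staying put. But staying put covers just one trial, and people's repetition reaches further. With healthy adults on this very task, that model gives a tyrosine effect close to zero. A fading trace of all earlier choices fits clearly better and gives a marginal fall in exploration. So I need both fits.

For each option I'll compute a Kalman-filter reward estimate μ, a count U of distinct alternatives tried since I last saw it picked, and a trace H. The trace resets to zero each session and follows H ← H + α(c − H), where c is 1 if picked and 0 otherwise. Probabilities scale with exp[β(μ + φU + ρH)].

I'll let treatment shift consistency β, exploration φ and repetition ρ. One fit pins α at 1, and the other estimates it and its shift.

What if they disagree? Recovering parameters within one condition doesn't prove I can recover shifts. I'll plant changes in φ, ρ and α in simulated data, separately and together, and run both models. If the trace sorts them correctly and wins leave-one-out on our logs, the group gets its number. If not, they get two, labelled model-dependent.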